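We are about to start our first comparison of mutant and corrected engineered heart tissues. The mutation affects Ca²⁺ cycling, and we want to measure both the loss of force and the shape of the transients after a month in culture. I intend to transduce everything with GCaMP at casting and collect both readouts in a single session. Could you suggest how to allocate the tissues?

Split every batch of each genotype equally among no vector, empty vector and GCaMP, matching viral doses. A month of Ca²⁺ binding by the sensor can strengthen diseased tissue and slightly weaken healthy tissue, so transducing everything might conceal half or more of the deficit. Take the mutation's effect from the no-vector tissues, as 1 − (mean mutant force / mean corrected force). The evidence is narrow, so check your own system by comparing GCaMP with empty vector in both genotypes. Read the transients as coming from possibly treated tissue.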